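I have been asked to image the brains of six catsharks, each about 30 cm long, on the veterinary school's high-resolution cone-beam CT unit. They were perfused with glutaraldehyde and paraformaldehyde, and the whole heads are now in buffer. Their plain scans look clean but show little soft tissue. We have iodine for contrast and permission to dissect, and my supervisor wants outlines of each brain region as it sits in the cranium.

This unit uses an X-ray tube, so its beam can harden just as in micro-CT. Lenses take up iodine heavily and can then throw dark bands across the brain. My clean unstained scans cannot predict that, and calibration will not undo it. Both lenses must come out before staining.

1. Keeping the head moist, I will make a small cut where cornea meets sclera.
2. I will sever the suspensory ligament and accommodatory muscle, then lift out each lens without tugging. The eye cups stay, so the optic nerves and brain are undisturbed.
3. I will leave the braincase closed, since stain enters through the skin, nostrils, mouth and neck.
4. Each head goes into 300 mL of aqueous 1% iodine and 2% potassium iodide (w/v), stirred at room temperature and replaced every two days. Ten days is my starting estimate.
5. I will scan a pilot head at every change, along with air and water, at fixed settings. Grey values g convert as HU = 1000 × (g − g_water)/(g_water − g_air).
6. I will register each scan to the baseline and inspect the orbits for streaks.
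7. I will draw profiles through the olfactory bulbs, telencephalon, cerebellum and medulla, avoiding ventricles, and track edge steepness, mean brain-to-cavity contrast and the brain's interquartile range.
8. I will stop once the slowest region has sharp edges, strong contrast and a range past its peak. A central dip may mean too little stain, though myelination also affects profiles.
9. I will report regional shrinkage as 100 × (initial width − final width)/initial width, expecting very roughly a sixth in unbuffered stain.

The front may overstain before the back is ready, so I will not treat grey values as pure tissue composition. Evidence for the lens artefact is preliminary and its size unknown. Staining a spare head intact would let me check it on this machine.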